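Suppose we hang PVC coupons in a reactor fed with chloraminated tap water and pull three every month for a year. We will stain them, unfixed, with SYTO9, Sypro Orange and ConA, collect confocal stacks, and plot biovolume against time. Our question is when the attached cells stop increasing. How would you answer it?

You might look for a plateau, but biovolume can flatten while cells multiply. This is known from one chloraminated supply, mainly at high biomass, where large clusters can look hollow. Whether dye misses their interiors or matrix really lags behind cells is unsettled.

So cut every coupon in two and image one half. Sonicate and scrape the other into filtered, dechlorinated tap water. Count total and intact cells by flow cytometry, measure intracellular ATP, and express each per square centimetre. Use those curves to decide when the increase ends.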